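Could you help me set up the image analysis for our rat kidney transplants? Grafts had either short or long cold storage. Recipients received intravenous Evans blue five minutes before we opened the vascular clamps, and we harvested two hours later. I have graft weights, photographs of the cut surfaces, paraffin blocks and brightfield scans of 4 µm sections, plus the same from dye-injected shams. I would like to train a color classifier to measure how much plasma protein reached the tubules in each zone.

Train the classifier on albumin immunostaining. In thin paraffin sections, leaked Evans blue can be invisible even when the graft was dark blue. A brightfield scanner shares this limitation, so a blue classifier would mostly measure blood.

1. Recut the blocks and quench endogenous peroxidase. Apply rabbit monoclonal anti-albumin, initially at 1:1000 overnight at 4 °C, then peroxidase-conjugated secondary, diaminobenzidine (DAB) and hematoxylin.
2. Adjust retrieval and dilution until shams stain lightly, in vessels and small tubular droplets only.
3. Scan no-primary and DAB-only graft sections too, because hemoglobin can generate brown signal.
4. Teach the software to count tubules with brown lumens or diffusely brown cytoplasm, excluding vessels and droplets. Export the percentage positive per zone.
5. Check that the scores agree with gross blueness and graft swelling.

Scan an adjacent unstained section to map reflow, since blue red cells mark blood that entered after unclamping.

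Evidence for the dye's invisibility is limited and comes from arterial clamping, so compare the paired sections from your bluest graft before processing the batch.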